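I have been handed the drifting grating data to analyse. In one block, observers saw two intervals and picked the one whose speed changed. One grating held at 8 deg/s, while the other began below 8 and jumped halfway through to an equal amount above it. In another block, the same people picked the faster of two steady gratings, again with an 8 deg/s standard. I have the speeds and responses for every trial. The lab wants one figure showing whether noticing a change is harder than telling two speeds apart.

These trials can be answered without seeing the jump. A grating that goes from 8 − d to 8 + d finishes d faster than the steady one, so comparing final speeds is enough. If I score the whole jump, 2d, someone doing that with ordinary sensitivity will look twice as bad. Even comparing the changes within the intervals would leave them looking about 1.4 times worse, and dividing by starting speed would add more.

So I will fit accuracy against d in the change block and against Δ, test speed minus 8, in the steady block, reading both at 75% correct. My figure will show (v_end − 8)/8 beside Δ/8. The whole jump goes in a labelled second analysis.

Then I will compute d/Δ for each person and put a confidence interval on the group estimate. With independent Gaussian noise, comparing final speeds predicts 1 and comparing changes predicts 0.71. A ratio reliably above 1 would suggest a real cost. A ratio near 1 would fit the final-speed strategy without proving it.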